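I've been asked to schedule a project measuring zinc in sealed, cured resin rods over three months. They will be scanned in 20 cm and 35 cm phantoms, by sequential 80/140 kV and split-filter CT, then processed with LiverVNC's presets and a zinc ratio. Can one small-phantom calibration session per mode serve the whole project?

Sample ageing is the obvious worry, but sealed, cured rods won't lose their zinc.

What bothers me is that the step from small to large would rest on a rule made for another element. Inherited constants make new material seem to behave like the old. I remember that fusing an enzyme to a fluorescent redox sensor can shift its midpoint, so the unfused value gives wrong absolute potentials.

My inherited constant is iodine's size correction. If zinc's ratio shifts less, I could spend three months recording a false size effect. That's only a suspicion for zinc. For calcium at abdomen size, the correction leaves a residue and loses about a fifth of the concentration sequentially, while split-filter output can peg at either limit.

I can't even assume a direction, since ratios can rise with size in sequential mode and fall in split-filter mode. I'll book four calibrations first, covering both sizes in both modes. Each gets several concentrations, its own low-against-high-energy slope, resin-matched bases and a concentration curve, with the iodine correction off. Production scans can start once subtracted rods match zinc-free resin.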